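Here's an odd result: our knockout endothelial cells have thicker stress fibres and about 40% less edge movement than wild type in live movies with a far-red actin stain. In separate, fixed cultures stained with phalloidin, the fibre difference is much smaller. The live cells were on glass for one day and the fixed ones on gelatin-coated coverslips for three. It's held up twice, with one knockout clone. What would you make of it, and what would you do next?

My best bet is that the live stain is exaggerating a modest real difference. If it's SiR-actin, it binds filaments tightly and stabilises them, which can thicken fibres and slow edges. A knockout that accumulates more dye, perhaps through weaker efflux, would get a higher dose.

Culture conditions come next: one day on glass tests spreading, whereas three days on gelatin allows matrix and junctions to develop. A clonal quirk is also possible, and repeating with the same clone can't exclude it.

I'd plate both genotypes on glass and gelatin at matched density, with and without dye. At one and three days, film edges by phase contrast or DIC, then fix and stain with green phalloidin. Score blind, relying on the dye-free wells because the probe competes with phalloidin.

- If the difference needs dye, omit any verapamil and try the weaker-binding SiR-XActin (0.5 to 1 µM for two hours, left in), or use a membrane label for edges. Simply lowering SiR-actin weakens the signal and may not remove the artefact. Effects vary with cell type, so check the new probe against dye-free wells too.
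- If it persists without dye but depends on substrate or time, you may have a real adhesion or spreading phenotype. Follow up with paxillin and phospho-myosin light chain.
- If it appears throughout, suspect the original comparison of two different stains.

For the quickest answer, start with unstained movies after one day on glass. Before claiming a gene effect, reproduce it with a rescue, independent clones or a knockout pool.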